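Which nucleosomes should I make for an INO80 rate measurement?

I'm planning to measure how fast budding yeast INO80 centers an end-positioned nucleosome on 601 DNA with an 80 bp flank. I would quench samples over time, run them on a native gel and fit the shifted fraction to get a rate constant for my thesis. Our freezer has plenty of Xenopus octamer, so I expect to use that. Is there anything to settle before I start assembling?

Best answer: Make new octamer with yeast H2A, H2B and H3. Your frog octamer would badly understate the rate, because on this DNA the enzyme slides yeast nucleosomes roughly fifty times faster at 10°C, and it is faster on them at 30°C too. Swapping only H2A–H2B or only H3 gains about sevenfold, and the gains multiply, so replace all three. You can keep Xenopus H4 and stay within twofold of the fully yeast rate. At 30°C the reaction will be nearly over in seconds, so run your time course on the new nucleosomes at 10°C.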